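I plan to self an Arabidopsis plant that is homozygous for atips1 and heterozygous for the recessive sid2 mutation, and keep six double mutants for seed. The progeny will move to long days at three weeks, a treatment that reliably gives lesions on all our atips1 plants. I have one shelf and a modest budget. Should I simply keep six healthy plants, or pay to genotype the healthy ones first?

Best answer: Most people would worry about plants escaping induction, but your treatment is reliable enough to put that aside.

Look instead at the word "recessive", which you are carrying from one trait and background into another. A heterozygote can make slightly less of something and usually look normal. If a response needs that substance to pass a threshold, though, the small shortfall can switch the response off.

Here the substance is salicylic acid and the response is cell death. The threshold is a plausible but unproven explanation, while the suppression itself is known, albeit from one allele combination: a single defective SID2 copy prevents atips1 lesions. Expect three healthy plants per lesioned one, with only a third of the healthy ones being double mutants. Your six would include about two, and the rest would give some lesioned offspring.

So pay for the genotyping, because sid2 acts dominantly on this trait. Test about 40 healthy plants with a PCR assay that distinguishes heterozygotes from homozygotes, which should comfortably supply your six. Include a few lesioned siblings, which should carry two functional copies, and collect seed only from confirmed homozygotes.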